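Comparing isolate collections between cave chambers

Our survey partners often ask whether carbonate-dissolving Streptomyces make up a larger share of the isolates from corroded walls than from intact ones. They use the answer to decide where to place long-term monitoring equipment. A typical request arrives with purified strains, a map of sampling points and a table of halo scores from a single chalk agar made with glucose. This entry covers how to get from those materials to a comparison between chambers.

A ranking taken straight from that table could put the chambers in the wrong order. Glucose can suppress clearing on minimal agar, even though it encourages clearing on dilute nutrient agar. A screen with sugar throughout may miss more than half of the dissolvers, and the losses need not be equal between chambers.

1. Prepare sugar-free minimal agar as the main test. Each litre takes 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. Leaving out glucose matters more than any other step, because it exposes suppressed strains.
2. Pour a second set with 5 g/l glucose and no other change. Some isolates may clear only when given sugar.
3. Where capacity permits, include 1:100 nutrient agar with 2.5 g/l CaCO₃, both with and without 2 g/l glucose. Sacrifice the version without glucose first, since ammonia from amino acids probably prevents clearing there.
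4. Spot all strains on all media and incubate for four weeks at 28°C. Include uninoculated plates to reveal changes unrelated to growth.
5. Record growth separately from halos. A healthy colony on glucose can still be suppressed, and an acid indicator test cannot replace the carbonate plate.
6. For each chamber, count strains clearing only without glucose and those clearing only with it. The effect has a small evidence base, so check it locally and never apply a borrowed correction factor.
7. Compare chambers using the fraction positive on each medium and on any medium, marking the latter as a lower bound. Name the nitrogen source, because ammonium salts can acidify a growing culture.
8. List the remaining strains as having no detectable dissolution on the media named. Tell the partners that halos show what isolates can do in the laboratory and do not establish the cause of wall corrosion.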